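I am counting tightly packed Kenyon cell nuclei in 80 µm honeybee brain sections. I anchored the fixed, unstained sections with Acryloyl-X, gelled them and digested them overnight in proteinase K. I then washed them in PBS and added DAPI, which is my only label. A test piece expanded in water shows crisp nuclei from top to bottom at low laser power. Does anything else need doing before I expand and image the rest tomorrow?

Your only label went in after digestion, so it was never exposed to the steps that destroy fluorescence. DAPI also binds DNA, which proteinase K does not cleave. Go ahead tomorrow as planned.

Extra preparation matters when sections are immunostained before embedding. Gelation and digestion then remove part of the label, and swelling dilutes what is left. In that case, repeating the primary and secondary antibodies on the digested gel can be well worth four more days. You have no antibody signal to recover, and your test piece shows that the DAPI is bright enough even after expansion.

Put the gels through six 15-minute changes of water and image with the settings that worked. If you want sizes or densities as well as counts, calibrate each specimen against a DAPI-stained, unexpanded section of the same brain. Measure ten Kenyon cell nuclei of the same type in each, and divide the expanded mean diameter by the unexpanded mean to get E. Divide measured lengths by E, and multiply measured densities by E³.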